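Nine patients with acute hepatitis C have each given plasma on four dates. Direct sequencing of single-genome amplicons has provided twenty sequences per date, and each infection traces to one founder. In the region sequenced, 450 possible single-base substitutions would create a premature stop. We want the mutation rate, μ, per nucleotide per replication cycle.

If substitutions are equally likely, each specific change occurs with probability μ/3 per copying round. Our 720 genomes, including identical ones, offer T = 720 × 450 = 324,000 opportunities. We therefore expect Tμ/3 new stops, giving μ = 3N/T for N events.

Equating N with stop-bearing genomes requires that none inherited its stop. Yet defective genomes can persist, probably through complementation, which is inferred rather than demonstrated here.

Could matches instead be coincidence? One patient's eighty genomes form 3,160 pairs. At μ = 0.00003, the expected number of independent matches is 450 × 3,160 × (0.00001)², or about 0.00014. Matches thus point to descent. To obtain N, pool each patient's dates, count each position and substitution once, and sum over patients.

This argument fails at editing hotspots. Screen first for APOBEC3-type changes at tryptophan codons, remove affected targets from N and T, and analyse them separately, merging only with evidence of descent.

Report exact Poisson limits, roughly twofold for ten events, alongside the repeats and unmerged estimate. Inherited singletons and reverse transcription errors probably leave the result somewhat high.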